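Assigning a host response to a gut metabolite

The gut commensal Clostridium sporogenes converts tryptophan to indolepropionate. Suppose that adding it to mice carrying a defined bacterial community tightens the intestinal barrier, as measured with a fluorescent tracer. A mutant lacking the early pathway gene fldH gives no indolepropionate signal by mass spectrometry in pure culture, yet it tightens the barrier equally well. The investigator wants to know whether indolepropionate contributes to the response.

Such data can arise when neighbors supply what the deleted enzyme used to make. Other gut bacteria release indolelactate, which the mutant's remaining enzymes may convert to indolepropionate. A blank pure culture therefore cannot exclude production in the mouse.

Delete the downstream gene fldC in the same parent, and compare all three strains in that community, checking colonization. Also culture each with and without indolelactate and measure indolepropionate. If only the downstream deletion weakens the barrier effect and prevents conversion, the early mutant was probably finishing the product from borrowed precursor.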